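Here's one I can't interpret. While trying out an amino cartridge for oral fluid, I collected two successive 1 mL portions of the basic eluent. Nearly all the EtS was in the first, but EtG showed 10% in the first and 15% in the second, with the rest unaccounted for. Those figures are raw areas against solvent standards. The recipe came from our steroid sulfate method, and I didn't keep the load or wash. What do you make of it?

My best bet is that much of the EtG is still on the cartridge, since the second portion held more than the first. Base switches off the ion exchange, which frees EtS, but EtG's sugar probably also sticks through polar interactions. Check the solvent in your steroid sulfate eluent: on aminopropyl silica, ammonia in acetonitrile releases EtS and leaves EtG bound, whereas ammonia in methanol normally releases both.

In order of likelihood, I'd consider:

1. Elution is incomplete, though this drops down the list if you already use methanol. Try 5% ammonium hydroxide in methanol, or 2% ammonia in 50:50 methanol/water, and dry it down before reconstituting in mobile phase.

2. Ion suppression is hiding EtG. Raw areas against solvent standards can't distinguish that from loss. Deuterated EtG corrects the result, though restoring signal takes better clean-up or more LC retention.

3. EtG escaped in the load or wash. Watery loads retain it poorly, and acidic washes can strip it while sparing EtS. Load in about 90% acetonitrile and keep acid out of the initial wash.

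One repeat will separate these. Keep the load, wash and both eluates, then collect two further 1 mL portions with the new eluent. Split each fraction and spike half with a known amount of EtG. The unspiked halves show where it went, and the increases show how suppressed each fraction is.

If recovery stays poor, oral fluid is often clean enough for acetonitrile precipitation, evaporation and injection with labelled standards.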